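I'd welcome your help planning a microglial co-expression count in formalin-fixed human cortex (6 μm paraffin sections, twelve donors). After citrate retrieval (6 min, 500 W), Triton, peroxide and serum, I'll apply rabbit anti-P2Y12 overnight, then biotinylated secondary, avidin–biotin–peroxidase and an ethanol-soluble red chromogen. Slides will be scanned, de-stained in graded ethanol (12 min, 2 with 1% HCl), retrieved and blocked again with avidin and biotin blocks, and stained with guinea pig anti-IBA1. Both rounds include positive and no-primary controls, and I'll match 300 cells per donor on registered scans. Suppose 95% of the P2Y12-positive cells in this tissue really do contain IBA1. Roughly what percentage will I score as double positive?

Your second scan detects red deposit wherever there is peroxidase or leftover chromogen, so consider how a P2Y12 cell without IBA1 would look. It could appear positive if first-round reagents survived. However, ethanol removes the dye, acid and reheating inactivate the peroxidase, and your blocks cover residual avidin and biotin. The anti-guinea pig secondary could recognize surviving rabbit IgG, so use a cross-adsorbed one and run the second-round no-primary control on a section fully stained in round one. Even complete carryover could only raise 95% to 100%.

In the other direction, de-staining or leftover antibodies might hide IBA1. This tissue has already endured alcohols and hot wax, though, and IBA1 tolerates citrate retrieval well. It is also an abundant cytoplasmic protein, distinct from the membrane receptor, and the deposit that might shield it has been dissolved. I would expect little loss. Because you rescan the same section, matching should also lose only a few cells, provided you count cell bodies and exclude lifted tissue.

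You should score close to 95% of P2Y12-positive cells as double positive, roughly 90–95% allowing for occasional faint or mismatched cells.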